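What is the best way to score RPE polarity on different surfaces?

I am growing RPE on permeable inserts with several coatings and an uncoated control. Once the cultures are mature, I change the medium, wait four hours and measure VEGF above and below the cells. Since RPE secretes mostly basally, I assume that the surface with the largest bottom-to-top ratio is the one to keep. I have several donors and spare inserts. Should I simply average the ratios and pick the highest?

Your four-hour window stands out, given that you are comparing coatings. That soon, coated cultures can show equal or mainly apical VEGF despite being properly polarized, so the control may win misleadingly.

Stain cross-sections of your spare inserts for bestrophin-1 instead. Measure summed fluorescence per unit of signal area on each side, and divide basolateral by apical. Anything above one is correctly oriented. Pick the highest average across donors, calling a tie if donor scatter covers the gap. VEGF can support that choice, but should not overrule it, even with longer collections.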